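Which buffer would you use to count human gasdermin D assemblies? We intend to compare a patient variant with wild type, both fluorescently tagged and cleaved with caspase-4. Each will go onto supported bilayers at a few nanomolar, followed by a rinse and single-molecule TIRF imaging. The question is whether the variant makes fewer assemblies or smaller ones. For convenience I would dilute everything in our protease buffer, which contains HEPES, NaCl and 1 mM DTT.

**Best answer:** Start with HEPES and NaCl alone for dilution and incubation. Cleaved mouse gasdermin D at 2 nM yields fewer spots on rinsed PI(4,5)P2-containing bilayers after 30 minutes with 1 mM DTT, TCEP or 2-mercaptoethanol. Not every lab gets the same result, and the loss is unproven for human protein. If it applies to yours, though, the convenient buffer would depress the very count you want to compare.

Check wild type and variant separately:

1. Divide one cleaved batch at your working concentration.
2. Give one portion 1 mM DTT, match the pH, and hold both for 30 minutes.
3. Apply them to identical bilayers, rinse and image, using uncleaved protein to define background.
4. Calculate spots per area, correcting for dilution, and then measure brightness.

Keep that order when you compare the variant with wild type, too. Density addresses whether there are fewer assemblies, while brightness addresses whether they are smaller, and a mutant can reach normal density with only small oligomers.

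Use DTT-free buffer for both proteins unless both treated samples are far above background and at least as dense and bright as their untreated partners.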